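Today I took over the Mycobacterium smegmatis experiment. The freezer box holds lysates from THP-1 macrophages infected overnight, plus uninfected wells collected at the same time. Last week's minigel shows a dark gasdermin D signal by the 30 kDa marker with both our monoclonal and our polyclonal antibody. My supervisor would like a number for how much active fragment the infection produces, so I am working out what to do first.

A signal like this arises when gasdermin D is cut, and mycobacteria-infected THP-1 cells can yield two similarly sized pieces. Both our antibodies might bind both, although only the upper should match the pore-forming fragment. Counting two equal bands would double my number.

I'll therefore make a THP-1 control with 100 ng/mL LPS for four hours, followed by half an hour of 20 µM nigericin. I'll run it beside my samples until a 1–2 kDa difference shows, then measure only the band level with the control fragment, relative to actin.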